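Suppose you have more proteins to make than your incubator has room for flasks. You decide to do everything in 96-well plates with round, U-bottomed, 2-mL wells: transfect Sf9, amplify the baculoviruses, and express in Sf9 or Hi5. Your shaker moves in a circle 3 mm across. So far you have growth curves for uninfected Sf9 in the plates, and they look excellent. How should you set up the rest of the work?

Most people keep the speed that gave those curves, typically 800 to 1,000 rpm because they fear shear. The flaw is that the cells are about to change. Settling velocity goes as diameter squared, so when infection widens an Sf9 cell by a quarter, it sinks roughly 60% faster. Hi5 are large to begin with. At those speeds, you risk poor Hi5 growth and erratic infected Sf9 cultures, including the ones making your virus.

So here is the number to write down: 1,200 rpm. Confirm that the orbit diameter really is 3 mm, then use that speed for growth, transfection, amplification and expression. Resist turning it down when the infected cells look fragile.

Why should another 200 rpm matter? Acceleration is (2πN/60)² × d/2, with N in rpm and the orbit diameter d in meters. You get about 2.4 g at 1,200 rpm and only 1.7 g at 1,000.

Use 1.0 mL for amplification and 0.5 mL for expression, under a breathable seal at 27 °C and around 70% humidity. Stop by about day four, since evaporation changes the medium.

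Next, test the difficult cells, meaning Hi5 and visibly swollen Sf9, at those volumes. Stop the shaker and look immediately for sediment. Sample the upper liquid, resuspend, and sample again. If the second count is higher, cells were lying on the bottom. To compare speeds, try 1,000, 1,200 and 1,400, and choose one that leaves no deposit, preserves viability and keeps the seal dry.

Finally, compare titer and yield with flasks. If wells disagree, exclude settling first. A fluorescent infection marker will show weak wells, and another amplification can even them out.

Do make these checks, because the figure comes from one laboratory and the upper limit is unknown. Square wells, other orbits and volumes outside this range need fresh validation, with matched acceleration serving only as a first guess.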